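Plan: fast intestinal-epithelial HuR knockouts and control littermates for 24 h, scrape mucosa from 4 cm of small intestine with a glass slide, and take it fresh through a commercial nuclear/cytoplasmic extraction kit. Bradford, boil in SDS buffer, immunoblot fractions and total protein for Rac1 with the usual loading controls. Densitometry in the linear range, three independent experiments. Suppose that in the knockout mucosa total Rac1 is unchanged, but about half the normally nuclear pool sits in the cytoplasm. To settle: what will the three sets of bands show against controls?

Total Rac1 will look the same in knockouts and controls. The nuclear band will be clearly weaker in the knockouts, at roughly half the control intensity, and the cytoplasmic band will be stronger. The loading controls should be even between genotypes.

The total lysate contains both compartments, so moving protein between them leaves that band unchanged. The cytoplasm gains what the nucleus loses, but the fold changes need not match. As a rough illustration, if 30% of Rac1 is normally nuclear, the split goes from 30:70 to 15:85, which halves the nuclear signal and raises the cytoplasmic signal by about a fifth. The nuclear loss will therefore probably be the more obvious change.

Could leaking nuclei or cytoplasmic carryover distort this picture? Some mixing occurs with any kit, but both genotypes are fasted, scraped and extracted fresh in the same way. Modest shared leakage lowers both nuclear signals in proportion, while modest carryover adds a little to both and slightly narrows the gap. Erasing a twofold difference would take a largely failed separation or much greater contamination in one genotype, and nothing here suggests either. The usual compartment controls, such as lamin B for nuclei and tubulin for cytoplasm, would make a failure on that scale visible on the same blots.

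For densitometry, normalise each fraction to its own loading control and compare knockout with control within that fraction. Equal protein loads represent different numbers of cells in nuclear and cytoplasmic lanes, so those intensities should not simply be added together. Across the three experiments, expect knockout-to-control ratios near 1 for total Rac1, near 0.5 for nuclear Rac1 and above 1 for cytoplasmic Rac1. That pattern means that losing HuR changes where Rac1 sits without changing its abundance.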